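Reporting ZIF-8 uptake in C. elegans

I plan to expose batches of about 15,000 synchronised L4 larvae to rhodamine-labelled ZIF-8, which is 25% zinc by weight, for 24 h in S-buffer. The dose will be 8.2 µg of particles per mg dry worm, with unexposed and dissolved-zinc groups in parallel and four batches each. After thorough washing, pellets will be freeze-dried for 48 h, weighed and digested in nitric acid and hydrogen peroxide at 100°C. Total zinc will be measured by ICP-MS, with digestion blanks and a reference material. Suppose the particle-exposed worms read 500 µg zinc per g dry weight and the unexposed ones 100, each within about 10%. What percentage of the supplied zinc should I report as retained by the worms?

The straightforward calculation gives about 20%. A dose of 8.2 µg of particles per mg at 25% zinc supplies 2.05 µg of zinc per mg, or 2,050 µg per g of dry worm. The exposed worms contain 500 − 100 = 400 µg per g more than the controls, and 400 divided by 2,050 is 19.5%, with dose and content expressed against the same dry mass.

Worms contain zinc naturally, and ICP-MS cannot distinguish it from zinc supplied by the particles, so it is reasonable to ask whether that background could hide the uptake. It would do so if the increase were comparable to the variation in the controls. Here the controls are uncertain by about 10 µg per g, and the increase is forty times that. Combining the errors on both readings gives roughly 400 ± 50 µg per g, or about 17% to 22% of the dose. Even if exposure shifted the worms' own zinc by half, the result would move by only about 2.5 percentage points. The background needs subtracting, since leaving it in would give 24%, but it is far too small to obscure the signal.

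Report that the worms retained about 20% of the supplied zinc, with an uncertainty of roughly 2.5 percentage points, described as total zinc above the unexposed controls after 24 hours of exposure and washing.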